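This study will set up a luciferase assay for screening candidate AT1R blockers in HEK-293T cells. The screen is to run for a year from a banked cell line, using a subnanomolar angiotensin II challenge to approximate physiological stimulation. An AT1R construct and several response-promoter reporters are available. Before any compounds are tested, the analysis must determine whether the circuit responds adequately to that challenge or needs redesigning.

**Basis for the decision.** Sensitivity will be assessed in a selected pool with AT1R stably integrated. When this sensor's receptor and reporter are both transiently transfected, its half-maximal concentration (EC50) is more than a hundred times the pool's, even though the pool's reporter is also transient. The transient format misses the subnanomolar range that the pool reaches, so it could prompt a needless redesign.

**Procedure.**

1. We will identify a responsive promoter by transient co-transfection at a high angiotensin II dose. This result will serve only to choose the reporter, because strong induction does not reveal EC50.
2. We will integrate AT1R by Sleeping Beauty transposition and apply antibiotic selection for about ten days. We will not delay this for plasmid titration. The ratio changes reporter expression and fold induction, but how much it shifts EC50 remains unsettled.
3. We will transfect the chosen reporter into the selected pool. Clones are unnecessary at this stage, since the pool already shows almost the whole improvement in EC50.
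4. We will apply vehicle and a full angiotensin II dilution series, extending from below the intended challenge to a plateau and including the challenge concentration itself.
5. For each run, we will fit signal = bottom + (top − bottom) / (1 + (EC50/c)^h), where c is concentration and h is the Hill slope. EC50 and fold induction will be reported separately.
6. We will compare the signal at the challenge concentration directly with vehicle, taking account of replicate scatter. EC50 is not a detection limit, and it is this signal that a blocker must measurably reduce.

**Decision.** No amplifier will be built, and the circuit will not be rejected, on co-transfection data. Amplification will be considered if the pool's response to the challenge is inadequate for screening. If the response is adequate, development of the banked line will proceed with the unamplified circuit.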